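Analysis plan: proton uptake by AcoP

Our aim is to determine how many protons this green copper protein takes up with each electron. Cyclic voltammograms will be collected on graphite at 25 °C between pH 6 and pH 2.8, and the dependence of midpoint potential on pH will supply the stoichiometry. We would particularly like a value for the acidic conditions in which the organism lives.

The usable pH interval will be fixed before any slope is fitted. Although AcoP is folded in solution at pH 2.8, its direct graphite wave largely disappears from pH 3.5 downward. Potentials read from the remnants could distort the slope and hence the proton count.

Films will start at pH 4.8 and meet the lowest pH last, since the wave apparently fails to return afterward, a point supported only by anecdote. After each excursion, we will rescan repeatedly at 4.8 and compare the fraction of signal retained with that of a control transferred at constant pH. Agreement will allow reuse. A lasting shortfall will prompt separate films at closely spaced, decreasing pH values.

For stable waves, the midpoint will be the mean of the two peak potentials. Within a linear region, protons per electron equal the slope in mV per pH unit divided by −59.2.

Proton uptake can vary with pH, so we will report it for the validated interval only and leave the value at physiological pH 2.5–3 undetermined.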